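Sample preparation is chemistry, and it can yield molecules that nobody ordered.

When RNA ends are copied for sequencing, an unprotected primer can generate byproducts that travel through purification alongside true fragments. The enzyme possibly reaches the primer's tip and hops to another template. Capping that tip with a bulky group curbs the problem.

When the enzyme SOD1 is reloaded with copper and zinc, its cysteines can become oxidized even though activity returns in full. That hidden change possibly explains its subsequent failure to clump, which would otherwise be attributed entirely to the metals.

Both steps do their jobs well enough that their side products are overlooked.

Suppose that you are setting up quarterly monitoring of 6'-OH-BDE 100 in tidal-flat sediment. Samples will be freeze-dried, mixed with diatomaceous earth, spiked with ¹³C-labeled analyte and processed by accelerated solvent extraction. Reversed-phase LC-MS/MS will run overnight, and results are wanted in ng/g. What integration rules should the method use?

A hot extraction is also expected to do just one thing, yet may alter any sensitive molecule passing through it. Here the analyte and its label are as exposed as the primer and the cysteines. Rejecting their altered forms as interference would depress recovery and hide low-level detections. Whereas the primer can be protected, the remedy here lies in the counting.

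Native and labeled 6'-OH-BDE 100 both give an unidentified OH-pentaBDE just before the parent peak, and extraction increases its share.

1. Compare a solvent standard with an extracted matrix spike to measure the product's offset.
2. Locate both peaks in the labeled channel of every injection, allowing for matrix shifts.
3. Accept native peaks only with labeled coelution and the confirmation transition.
4. For standards, blanks and samples, calculate R as summed native parent and product areas over summed labeled areas.
5. Fit standards to R = a × (native/labeled concentration ratio) + b. Report [(R − b)/a] × M/W, where M is ng of label and W is grams of dry sediment.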